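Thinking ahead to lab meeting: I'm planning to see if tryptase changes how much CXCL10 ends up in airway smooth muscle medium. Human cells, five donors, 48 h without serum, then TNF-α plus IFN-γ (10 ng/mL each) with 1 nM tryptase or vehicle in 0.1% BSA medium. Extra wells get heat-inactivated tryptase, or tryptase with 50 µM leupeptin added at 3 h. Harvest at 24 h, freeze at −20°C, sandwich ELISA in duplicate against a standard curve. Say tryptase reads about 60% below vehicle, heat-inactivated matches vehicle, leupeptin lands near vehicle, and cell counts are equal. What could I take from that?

It helps to follow a CXCL10 molecule through your experiment. During the first three hours it probably doesn't exist yet, because the cells are still building up transcript and most secretion comes later. Any brief tryptase signal to the cells, such as PAR2 activation, has already happened by the time leupeptin arrives, as has any early attack on the cytokines. Recovery with leupeptin therefore suggests that the important proteolysis occurs after three hours.

Once secreted, that molecule spends hours at 37°C beside an enzyme that cuts after lysine and arginine, both of which it has in abundance. A cut that removes or separates the antibody epitopes makes it invisible to your ELISA, and digestion could continue during thawing. In the leupeptin wells it is protected almost from the start. Your pattern could thus arise with completely normal secretion, although sustained signalling to the cells would also be blocked by leupeptin.

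The molecule then reaches the ELISA plate, where surviving tryptase might attack the capture antibody. Your inhibitor and heat controls would look the same in that case, but the enzyme would have to disable much of the coating within a short incubation. That is unlikely, since folded IgG has poor access to the active sites inside the tryptase tetramer, and the enzyme starts at only 1 nM before a day's decay, freezing and dilution. Adding leupeptin at harvest would cheaply remove this concern and prevent digestion during handling.

You could reasonably report that tryptase activity lowers immunoreactive CXCL10 in the medium by about 60%, without cell loss. The likeliest explanation is cleavage of the secreted chemokine, so I would avoid saying that production falls. To settle that, incubate cell-free conditioned medium with tryptase, with and without leupeptin, and measure CXCL10 mRNA in treated cells. Loss without cells, alongside unchanged mRNA, would support direct cleavage.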